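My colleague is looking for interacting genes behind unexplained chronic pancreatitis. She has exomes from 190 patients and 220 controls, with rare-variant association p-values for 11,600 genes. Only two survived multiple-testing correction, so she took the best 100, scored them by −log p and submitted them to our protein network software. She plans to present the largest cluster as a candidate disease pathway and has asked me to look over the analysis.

The input list should be rebuilt before she interprets that cluster. With this cohort, most of the top 100 are probably unrelated to pancreatitis. A tool such as HotNet2 retains whichever supplied genes lie close together, so more than half of the reported members could be false. Retreating to her two hits would leave too little to run, and a local FDR inflection would give an unstable boundary.

She should compute Benjamini–Hochberg q-values across all 11,600 tests and count the network genes below 0.5. If there are at least 20, those are her input. Otherwise, which is the common outcome, she should use the 20 best-ranked network genes. Only the selected genes get −log p as heat, and the remainder get zero.

The revised presentation should show all four HotNet2 δ settings, the genes that recur, each member's own evidence and any strong hit left isolated. Twenty is not a proven optimum. Rerunning testing, selection and diffusion on scrambled diagnoses would show how readily similar clusters arise by accident.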